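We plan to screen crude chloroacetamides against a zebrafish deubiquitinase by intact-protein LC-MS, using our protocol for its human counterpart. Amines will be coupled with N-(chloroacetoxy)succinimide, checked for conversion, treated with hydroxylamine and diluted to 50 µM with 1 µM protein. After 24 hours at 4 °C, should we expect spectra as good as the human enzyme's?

Failed couplings are the usual fear, but your conversion check will catch those. I would look instead at the lack of purification, which sends everything you add onward to the protein. Additives that help at one stage can depress the measurement at the next. The vaccine preservative thimerosal, for instance, follows samples into an antibody assay and lowers its signal, possibly by damaging the assay's proteins.

Your additive is hydroxylamine. It costs the deubiquitinases OTUD7B and ZRANB1 their intact-protein signal, probably by destabilising them, although OTUD7B's close homologue OTUD7A tolerates it. Your human enzyme therefore cannot vouch for the fish one, whose spectra could be too faint to reveal real hits.

First incubate it under full assay conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures, and compare absolute signal. If hydroxylamine lowers it, screen unquenched, provided the unquenched blank leaves the protein mostly unmodified. Keep reagent-only wells to measure background, reject compounds that label more than once, and confirm hits with purified material.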